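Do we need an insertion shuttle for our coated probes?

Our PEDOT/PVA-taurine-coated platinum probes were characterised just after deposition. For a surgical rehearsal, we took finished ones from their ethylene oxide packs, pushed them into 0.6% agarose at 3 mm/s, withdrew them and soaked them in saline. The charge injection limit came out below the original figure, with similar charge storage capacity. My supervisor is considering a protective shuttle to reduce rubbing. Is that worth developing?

You can't tell yet, because your comparison includes drying and sterilisation as well as insertion. That processing is expected to lower the injection limit on its own, sometimes with no early change in storage capacity. A shuttle would not recover that loss.

Get the missing reference first. Fully rehydrate some sterilised, aerated probes that have never been inserted. Drive them in saline with balanced biphasic pulses at your original phase width. Note the current I where the voltage at the end of the cathodic phase, with the access voltage subtracted, hits −0.6 V versus Ag/AgCl. Compute I × phase width / geometric area and average per probe.

Now insert them dry, remove them, rehydrate and retest identically. Compare with the post-sterilisation values, keeping an uninserted probe as a check on the extra drying. I would expect little additional change, though the evidence is modest and your own pairs should decide.

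Look at the coating under a microscope too. Detachment can coexist with good electrical readings, and agarose can miss failures that occur in tissue.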